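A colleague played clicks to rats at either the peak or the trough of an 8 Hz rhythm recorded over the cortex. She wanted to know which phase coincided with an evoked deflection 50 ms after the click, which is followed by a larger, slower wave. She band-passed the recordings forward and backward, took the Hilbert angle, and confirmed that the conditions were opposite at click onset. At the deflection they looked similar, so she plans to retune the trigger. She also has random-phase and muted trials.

Retuning is premature. Her zero-phase filter mixes future signal into each estimate, so the large later wave has probably leaked backward and pulled both conditions toward its own phase. Opposite conditions can then appear only a few tens of degrees apart. Correct onset phases do not exclude this, because where evoked and ongoing activity oppose, phase can hold while amplitude shrinks, then swing abruptly.

She should recompute both time points with the endpoint-corrected Hilbert transform. For each trial, Fourier transform a raw window ending at the time of interest. Zero the negative frequencies, double the positive ones, and multiply by the complex response of a causal 6 to 10 Hz band-pass filter. Invert and take the last sample's angle.

The onset estimates decide whether the trigger works. The 50 ms estimates should remain nearly opposite, although filter lag means they mainly show where the earlier rhythm was heading.

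Evidence for this effect comes from human alpha, so she should check it in her rats. If adding the average random-phase response to muted trials makes zero-phase estimates converge while causal ones stay apart, leakage is sufficient to explain it.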